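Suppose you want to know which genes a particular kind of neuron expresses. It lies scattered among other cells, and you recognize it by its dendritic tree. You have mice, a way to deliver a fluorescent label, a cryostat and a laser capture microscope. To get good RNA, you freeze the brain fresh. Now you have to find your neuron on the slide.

The picture you see comes from whatever fluorescent protein survives preparation. Freezing and thawing tear membranes, and as your section air-dries, ordinary GFP appears to seep away. A fixed practice slide will never show you this.

So borrow a construct from optogenetics. In ChR2-YFP and eNpHR3.0-YFP, the fluorophore is attached to a protein threaded several times through the membrane, and it still traces soma and dendrites after drying and solvents. Read the map, because a 2A or IRES breaks that attachment.

Label only about a tenth of the cells, or the trees will merge. Cut at 10–12 µm and dry for five minutes. Dip for thirty seconds each in 75%, 95% and 100% ethanol, finish with a minute of xylene, and capture at 40× before the signal bleaches. Practice on unfixed tissue, since brain regions beyond the dentate gyrus are untested.

What if you only need cell bodies? Then try your existing tdTomato or EGFP first. Embed fresh, keep the sections frozen right up to rapid dehydration, and see whether single somata stand out.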